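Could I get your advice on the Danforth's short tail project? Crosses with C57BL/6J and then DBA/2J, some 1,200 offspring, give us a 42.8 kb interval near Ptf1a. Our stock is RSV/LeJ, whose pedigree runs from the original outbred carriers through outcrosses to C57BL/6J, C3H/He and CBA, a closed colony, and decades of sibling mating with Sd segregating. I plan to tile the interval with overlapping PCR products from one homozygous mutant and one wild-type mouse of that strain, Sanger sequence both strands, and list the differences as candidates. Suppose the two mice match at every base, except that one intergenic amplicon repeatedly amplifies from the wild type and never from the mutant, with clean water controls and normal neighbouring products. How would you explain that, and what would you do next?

What strikes me is that just one product fails, only in the mutant, while its overlapping neighbours are normal. The primers work and the mutant DNA amplifies. If the neighbouring reads cover both primer sites, those sites are intact too. A small deletion between them would give a shorter band, so I suspect something has made the template too long to amplify. An insertion of several kilobases would do that, and in mice a retrotransposon such as an ETn, IAP or LINE-1 is the natural suspect. A rearrangement breakpoint is less likely, since an inversion should usually disrupt a second site.

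Could it be an innocent strain difference? With that pedigree, and selection keeping Sd heterozygous, the wild-type segment could descend from an outcross partner. But divergent haplotypes would typically differ at dozens of positions or more across 42.8 kb, and yours match at every base you can read. These are essentially the same haplotype, so you have a well-matched control, and the sole difference in the mapped interval is very probably Sd.

I would next run long-range PCR from the good flanking sequence, expecting a much larger mutant product, and sequence it. If it won't amplify, inverse PCR can recover the junctions, and a Southern blot with a unique flanking probe can size the change. Look for element sequence bounded by a short target-site duplication.

Then make a three-primer assay for the junction and the empty site, and type your key recombinants, colony mice and the parental strains. I expect the insertion to track with Sd. Being intergenic, it probably acts by disturbing regulation, so follow up by measuring Ptf1a and neighbouring transcripts in mutant and wild-type embryos at around E9.5, as the caudal defects begin.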